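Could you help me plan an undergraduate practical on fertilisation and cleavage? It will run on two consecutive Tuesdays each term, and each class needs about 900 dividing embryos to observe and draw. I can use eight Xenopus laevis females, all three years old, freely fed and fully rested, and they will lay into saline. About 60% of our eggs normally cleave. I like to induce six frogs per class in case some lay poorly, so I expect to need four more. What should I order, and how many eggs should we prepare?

You can probably manage with the frogs you have. Buying four more assumes that the first class's females cannot supply the second, but a rested female induced again after a week lays about as many eggs as before.

1. Get ethical approval for the repeat. It adds a procedure, and corticosterone secretion roughly doubles after the second ovulation, against a rise of about half after the first. It returns to baseline by the next cycle.

2. Give six females 500 U hCG for the first class. At 60% cleavage, 900 embryos require 900 / 0.60 = 1,500 eggs, plus your normal handling allowance.

3. Give the same six another 500 U seven days after their first dose. Induce the two remaining rested females at the same time, as a comparison and a reserve.

4. Budget for poorer cleavage that week. Second clutches average about two-thirds of the first week's proportion, which for you means 40%. Inseminate 900 / 0.40 = 2,250 eggs, drawn from several females.

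5. Keep each female's eggs in labelled dishes and use one sperm preparation throughout. Record egg counts and have the students score cleavage by female. The drop could come from chance or from differences in day and sperm, and comparing clutches on the same day helps to separate these from an effect of re-induction.

6. Fertilise a batch before the students arrive and score its first division. If numbers look low, fertilise more freshly laid eggs. This check and the larger batch are sensible precautions, though neither has been shown to close the gap.

7. Rest all eight frogs for three months.

Pool the comparisons over several terms. Drop the margin if repeat clutches match the rested ones, and use your own ratio if they stay lower. For now, order no frogs and prepare 1,500 eggs for the first Tuesday and 2,250 for the second.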